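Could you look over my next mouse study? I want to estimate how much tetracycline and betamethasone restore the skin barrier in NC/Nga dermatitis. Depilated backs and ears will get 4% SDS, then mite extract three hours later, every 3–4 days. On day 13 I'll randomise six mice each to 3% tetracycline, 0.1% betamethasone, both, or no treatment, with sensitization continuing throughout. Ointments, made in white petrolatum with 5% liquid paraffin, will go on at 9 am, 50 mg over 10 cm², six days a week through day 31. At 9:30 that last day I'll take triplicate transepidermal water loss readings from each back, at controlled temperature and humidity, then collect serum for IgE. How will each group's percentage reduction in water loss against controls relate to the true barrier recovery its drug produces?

All three reductions will overstate the drugs' true effects, probably substantially. You're applying 5 mg/cm², which is roughly a 50 µm film, and measuring just thirty minutes later. Even after some grooming, that much petrolatum will suppress evaporation whether or not the skin has healed, and your controls have none. Could the base also ease the dermatitis itself? Over eighteen days, plausibly, by protecting skin and limiting antigen contact, and that would be credited to the drugs too. The shared film could also compress differences between treatments. I'd add a vehicle-only group as the comparator, and take readings before that day's application, about 24 hours after the previous dose.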